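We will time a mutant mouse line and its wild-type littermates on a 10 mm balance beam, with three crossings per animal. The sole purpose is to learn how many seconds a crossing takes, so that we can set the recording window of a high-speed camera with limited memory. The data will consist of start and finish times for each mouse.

Timing can mislead when it is used to judge coordination, because mice of at least one mildly impaired line often crawl at roughly walking pace. That pattern varies between labs and would need checking on video in a coordination study. Our question concerns duration alone, and a ten-second crossing fills the same camera memory however the mouse moves. We will therefore summarize times as usual, giving the median and range for each genotype, and set the window to cover the longest crossing with a margin.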